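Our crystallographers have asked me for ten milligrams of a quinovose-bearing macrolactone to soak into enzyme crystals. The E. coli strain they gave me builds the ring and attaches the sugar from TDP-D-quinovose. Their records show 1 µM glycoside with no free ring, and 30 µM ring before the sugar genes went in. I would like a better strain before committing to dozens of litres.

So where did the output go? Full glycosylation doesn't clear sugar supply when adding the pathway may have collapsed production. My molar ratio, (glycoside + free ring)/(ring without sugar genes), is only 1/30. If side-by-side cultures confirm that, the synthase can wait. I'll remove rmlC, wecDE and vioAB where present, because they siphon off the TDP-sugar precursor, and spare rmlA and rmlB. A tenfold rise seems possible, though I'm extrapolating from desosamine. Triplicate glycoside titres against the unedited strain will tell me.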